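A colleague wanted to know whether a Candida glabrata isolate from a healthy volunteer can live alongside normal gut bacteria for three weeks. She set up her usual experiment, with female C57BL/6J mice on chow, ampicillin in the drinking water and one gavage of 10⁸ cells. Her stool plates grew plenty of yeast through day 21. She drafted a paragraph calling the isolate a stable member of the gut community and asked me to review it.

That paragraph would credit the isolate with persistence that ampicillin may have supplied. Even one antibiotic disturbs the competitors she wants it to face.

She should pilot several cages on chow and plain water, without immunosuppression, giving 10⁸ cells once and housing saline controls separately. I would include the ATCC 2001 reference background, which can last three weeks untreated at about 10³ CFU/g of cecum. That expectation rests on one facility, however. Elsewhere, similar doses can disappear within 2–6 days, for unknown reasons, and her isolate may differ too.

She should plate weighed stool on chromogenic Candida agar on days 1, 3, 7, 10, 14, 17 and 21, then the cecum, always including undiluted homogenate. CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × grams sampled). Substituting one colony gives her detection limit.

I would accept carriage if most mice plateau and remain positive on day 21 while controls stay negative. If the yeast vanishes despite a viable inoculum and sensitive plating, she should report clearance.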